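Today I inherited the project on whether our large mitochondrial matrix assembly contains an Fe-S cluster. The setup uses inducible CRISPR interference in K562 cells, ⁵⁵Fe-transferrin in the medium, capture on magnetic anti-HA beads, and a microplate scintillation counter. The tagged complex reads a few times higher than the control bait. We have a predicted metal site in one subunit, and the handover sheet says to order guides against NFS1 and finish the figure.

What would NFS1 repression actually change? It is a core factor, like ISCU2, so I would stop cluster synthesis and also make the cells behave as if iron-deficient. They would pile iron into mitochondria, and some could reach my beads, probably as aggregates. Using guides and magnets does nothing to prevent that. I could get a brighter well from a complex that had just lost a genuine cluster.

I need to take away the binding site while iron handling stays normal. I'll order guides against the predicted ligating subunit, after checking that no other subunit holds a second cluster and that our HA tag sits elsewhere. I'll run non-targeting guides and an unrelated mitochondrial HA bait alongside.

First I'll count lysates, and I'll only trust conditions with matching ⁵⁵Fe per milligram. Then I'll see whether bead counts per milligram of input sink toward the control bait. Westerns will tell me whether bait and partners survived.

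Other groups' findings are inconsistent, so I'll spare a few wells to see whether NFS1 repression raises lysate and control-bead counts here.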